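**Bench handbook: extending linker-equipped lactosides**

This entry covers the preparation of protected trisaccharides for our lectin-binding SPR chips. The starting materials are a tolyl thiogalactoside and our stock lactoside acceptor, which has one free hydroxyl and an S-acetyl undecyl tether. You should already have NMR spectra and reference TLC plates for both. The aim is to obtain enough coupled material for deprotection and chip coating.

1. **Keep the acceptor in a separate vial until the donor has consumed the thiophile.** The tether is a thioester and is probably attacked by thioglycoside promoters. Adding NIS/TfOH or p-TolSCl/AgOTf to both partners together can leave almost no trisaccharide, whereas activating the donor beforehand can afford about 70%.

2. Plan a pilot, because this advice rests on few compounds and an inferred mechanism. Divide target mass by product molecular weight and by 0.50 to get moles of acceptor. Substitute your pilot yield once you have it.

3. Stir the donor at 0.1 M in dry dichloromethane over activated 4 Å sieves for 30 minutes to remove water. Cool to −78 °C to preserve the reactive intermediate.

4. Add AgOTf (3 equivalents relative to donor) in 1:1 ether/dichloromethane, aiming into the solution so none is stranded on the glass. Stir for five minutes.

5. Add 1.0 equivalent of p-TolSCl by microsyringe. Never round up, as leftover reagent endangers the tether.

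6. Watch for color loss within seconds and donor loss by TLC, usually within ten minutes. Otherwise, stop and check reagent quality while your acceptor is still safe.

7. Now add 0.9 equivalent of acceptor in dichloromethane slowly along the chilled wall, so that it arrives cold.

8. Let the bath rise to −20 °C over an hour. When no acceptor remains, neutralize the acid with diisopropylethylamine and remove solids through Celite.

9. Confirm the product mass and the S-acetyl signals at about 2.3 ppm in proton NMR and 195 ppm in carbon NMR. A missing acceptor spot could also mean decomposition.

10. If the activated donor is too short-lived, install sulfur later or choose an imidate, which needs no thiophile. Reserve premixing for acceptors with no promoter-sensitive groups.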